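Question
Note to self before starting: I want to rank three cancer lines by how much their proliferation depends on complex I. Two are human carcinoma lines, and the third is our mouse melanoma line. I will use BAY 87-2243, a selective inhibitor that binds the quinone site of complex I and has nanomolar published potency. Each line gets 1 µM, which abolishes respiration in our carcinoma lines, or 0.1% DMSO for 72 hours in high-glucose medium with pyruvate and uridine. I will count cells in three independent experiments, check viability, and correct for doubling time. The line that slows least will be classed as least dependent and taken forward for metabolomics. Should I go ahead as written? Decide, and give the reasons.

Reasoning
The ranking requires that slower growth reflect the loss of complex I, and that continued growth reflect an ability to do without it.

The solvent is unlikely to interfere, since 0.1% DMSO is low and matched. Different growth rates and cell death could distort the counts, but you already account for both. Off-target toxicity at 1 µM is possible, although it would exaggerate sensitivity and is a less direct route to a falsely resistant winner.

The medium is a bigger problem. Pyruvate is an electron acceptor as well as a fuel. Its reduction to lactate regenerates NAD+, replacing one of the main services complex I provides to dividing cells and supporting aspartate synthesis. High glucose supplies glycolytic ATP, while uridine bypasses pyrimidine synthesis, though that matters more when complex III is blocked. This is, from general culture practice, the recipe for growing cells with no mitochondrial DNA. All three lines may therefore slow only modestly, and their order could reflect how well they use the supplied pyruvate.

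Then there is the inhibitor. You have shown that it abolishes respiration in the human lines, but not in the mouse line. The quinone site is partly built from mitochondrially encoded subunits that differ between species, and drug efflux can differ between lines. I do not know that this compound fails in mouse cells, and a dose far above nanomolar potency offers some margin. However, your selection rule would pick any incompletely inhibited line as the least dependent, and cell counts could not expose the mistake.

I would not go ahead as written. First measure oxygen consumption in the melanoma line at 1 µM, early and at 72 hours, and confirm that adding rotenone lowers it no further. If it does fall further, use an inhibitor and dose that fully block all three lines. Then rank them in pyruvate-free medium, keeping your present medium as a parallel rescue condition. I am confident that pyruvate would mask dependence, whereas mouse resistance is only a risk, though a cheap one to exclude before metabolomics.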